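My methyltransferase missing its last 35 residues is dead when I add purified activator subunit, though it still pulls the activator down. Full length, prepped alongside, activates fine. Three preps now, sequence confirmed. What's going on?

The truncation may need its activator present as it is made. Some partners shield an aggregation-prone surface, and full length may recover after mixing only because its tail recruits the partner. That isn't certain here, so coexpress each version with activator, purify through an N-terminal enzyme tag and gel filtration, and assay beside a coexpressed catalytically dead mutant. Rescue means the tail is unnecessary for catalysis. Otherwise:

1. The tail may couple activator binding to catalysis, perhaps by ordering the active site. Matching, measurable rates without activator would support this. Restore the tail in steps, deleting only 10, 20 and 30 residues, then mutate conserved positions.
2. The tail may help bind SAM or substrate. Try tenfold more of each separately, and measure SAM binding by ITC with activator present, especially if basal activity is undetectable.
3. The truncation may be misfolded regardless, since aggregates can still pull down partners. Check gel filtration and melting temperature, and move the boundary outside any predicted helix or strand.

Also try adding the missing tail as a peptide at 10 to 200 µM. Rescue would implicate it directly, though failure proves little.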